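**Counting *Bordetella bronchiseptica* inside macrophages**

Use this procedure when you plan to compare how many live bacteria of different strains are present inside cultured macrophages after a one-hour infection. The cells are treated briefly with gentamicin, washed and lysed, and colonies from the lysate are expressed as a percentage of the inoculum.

1. Incubate each strain's full inoculum in cell-free assay medium with 0, 0.1, 0.3 and 1 mg/mL gentamicin for your intended time. The customary 0.1 mg/mL can fall short: S798 needs about 1 mg/mL over 30 minutes, on anecdotal grounds, and other isolates may differ.
2. Wash and plate the whole sample. Detection must be sensitive because J774A.1 cells return only about 0.01% of wild-type S798, so rare external survivors distort counts.
3. Select the lowest dose giving no colonies for any strain, provided untreated controls grow. Going higher isn't known to be harmless to internalized bacteria. If all doses fail, treat for longer and retest. This verifies killing of free bacteria only.
4. Infect at no more than about 100 bacteria per cell, without centrifugation. Informal experience suggests that this avoids appreciable damage by cytotoxic strains.
5. Assay lactate dehydrogenase in the medium before lysis, because broken membranes expose internal bacteria to gentamicin. Compare strains only when release is close to that of uninfected wells.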